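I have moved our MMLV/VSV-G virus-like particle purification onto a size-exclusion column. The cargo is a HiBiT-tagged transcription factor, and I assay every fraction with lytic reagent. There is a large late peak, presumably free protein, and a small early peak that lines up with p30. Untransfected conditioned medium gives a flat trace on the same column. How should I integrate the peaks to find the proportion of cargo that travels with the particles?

A trace like yours is the sum of two profiles, one from tagged protein and one from the particles, which can generate lytic assay signal without any HiBiT. The second follows capsid, so it can create a small peak exactly where you hope to find cargo. Untransfected medium has no MMLV particles to elute, and its flat trace leaves this possibility open.

First, produce about three independent preparations with the untagged transcription factor, alongside a tagged preparation. Concentrate and fractionate them identically. These runs define the baseline under your early peak.

Next, measure p30 across every run. Read corresponding tagged and untagged fractions together, neat and at tenfold and hundredfold dilutions, with buffer and standards on the plate.

Subtract buffer, select readings in the linear range, and correct each particle fraction using S = T − U × (Pt/Pu). T is the tagged reading, U is the untagged reading, and Pt/Pu is the ratio of their p30 inputs. For late fractions without measurable p30, that ratio is meaningless, so compare corresponding fractions directly.

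Accept early signal only where S exceeds three standard deviations of the untagged preparations at the same input. Then convert it with the standards, multiply by fraction volumes and dilution factors, and divide the early total by all recovered cargo. If nothing passes, report cargo in that peak as undetected above particle background.

A reproducible peak that dilutes linearly may still be background, so immunoblot a weak positive for the transcription factor. Protease protection, also with untagged controls, can test whether it is enclosed.

Nobody can give you this baseline in advance, because its molecular source is unproven and your purification may affect it. If the tagged peak turns out roughly a hundred times higher than the untagged one, subtraction changes little. If they are similar, it decides your answer.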